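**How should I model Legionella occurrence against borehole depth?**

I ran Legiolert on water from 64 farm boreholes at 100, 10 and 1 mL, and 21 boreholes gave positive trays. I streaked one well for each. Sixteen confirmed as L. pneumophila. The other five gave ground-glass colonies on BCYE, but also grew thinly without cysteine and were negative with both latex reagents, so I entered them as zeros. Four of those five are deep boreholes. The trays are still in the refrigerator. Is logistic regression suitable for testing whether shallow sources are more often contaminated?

**Best answer**

Logistic regression is suitable, but settle those five zeros first. Most are deep sources, so misclassifying them could create the very trend you are looking for.

Some environmental L. pneumophila grow slowly and sparsely without L-cysteine and also fail to react with serogroup 1 and 2–14 latex. Both tests can therefore reject the same true positive. Restreaking to exclude nutrient carryover will not decide it, because the growth can persist on fresh agar.

1. Recode the five as "presumptive L. pneumophila, identification pending."
2. Draw 1 mL from a positive well and centrifuge it at 13,000 × g for two minutes. Resuspend the pellet in 200 µL of water and heat at 95°C for ten minutes. Use 1 µL in a 10 µL qPCR for the L. pneumophila mip gene, with positive and negative controls.
3. Alternatively, or if results conflict, run MALDI-MS in duplicate on a colony. At least one score must exceed 2.00, and "no identification" is inconclusive.
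4. Code the borehole as positive if either method identifies L. pneumophila, and note the atypical reactions.
5. If a well fails, try the other positive wells and the smaller-volume trays, where competing organisms may interfere less.
6. Enter a false positive only when those fail too, ideally with MALDI-MS naming a cross-reacting organism such as Stenotrophomonas maltophilia.
7. Check your sixteen latex positives as well, since latex occasionally reacts falsely. Seek agreement between qPCR and MALDI-MS for any count above an action level.

Then fit presence against depth. If you cannot get species testing, leave the five presumptive and show the fit with them coded each way.

Do not simply switch them to positive. This behavior is known from limited groundwater evidence, possibly involving a single strain, so only identification will tell you what yours are.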